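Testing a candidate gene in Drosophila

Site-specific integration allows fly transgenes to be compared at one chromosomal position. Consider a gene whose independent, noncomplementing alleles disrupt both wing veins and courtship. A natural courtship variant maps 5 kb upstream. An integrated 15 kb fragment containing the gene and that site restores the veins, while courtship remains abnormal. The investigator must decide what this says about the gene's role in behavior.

Concluding that the gene does not control courtship would confuse covering a variant with covering a locus. Mapping detects only differences between strains. Invariant enhancers can lie tens of kilobases away on either side, and normal wings say little about expression in neurons.

The sound procedure is to begin broadly and then reduce. Select overlapping clones extending far beyond both ends of the gene, including the side opposite the variant. Worms can assemble such clones within arrays, but for integration in flies they should be joined beforehand or replaced by one BAC covering the whole span. Flanks of 25–40 kb are a provisional target, drawn from a single worm locus, and a fly gene may need more.

Integrate the large construct, the compact fragment and the marked empty vector at the same site. Score veins and courtship separately in replicated assays. If only the large construct restores courtship, shorten each end to locate the required DNA, and disrupt the candidate within it to exclude neighboring genes. If it fails, widen the span before rejecting the candidate.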